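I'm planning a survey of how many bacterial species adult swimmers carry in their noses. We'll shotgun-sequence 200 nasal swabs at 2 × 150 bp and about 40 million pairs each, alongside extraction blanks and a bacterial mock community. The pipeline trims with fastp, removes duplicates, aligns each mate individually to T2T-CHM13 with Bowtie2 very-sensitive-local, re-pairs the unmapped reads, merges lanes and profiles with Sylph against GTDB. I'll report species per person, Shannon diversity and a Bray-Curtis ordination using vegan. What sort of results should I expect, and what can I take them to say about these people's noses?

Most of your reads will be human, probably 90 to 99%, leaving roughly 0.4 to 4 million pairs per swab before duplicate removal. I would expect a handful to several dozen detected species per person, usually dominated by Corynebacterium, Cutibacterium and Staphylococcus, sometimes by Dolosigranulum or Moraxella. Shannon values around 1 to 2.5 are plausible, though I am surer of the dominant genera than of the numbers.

Before treating that count as biology, ask which processing choices could move a species across the detection threshold. Local alignment accepts short human-like matches, and one matching mate costs the whole pair. Scarce species could vanish while the abundant members of your mock remain.

Reasoning cannot supply the size of this effect. Limited experimental evidence suggests that such filtering can leave Sylph reporting only about a third as many species as default alignment does. Shannon diversity tends to fall too, while Bray-Curtis barely changes. The filter may be removing real bacteria or false calls supported by human reads, so neither count is established as true.

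Run the survey, but keep the unfiltered reads and also process the real swabs with default end-to-end alignment to the same reference. Report richness and Shannon under both settings, and trust conclusions that survive both. You can describe which bacteria dominate these noses, but species per person will be a count that depends on depth and strongly on the filter.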